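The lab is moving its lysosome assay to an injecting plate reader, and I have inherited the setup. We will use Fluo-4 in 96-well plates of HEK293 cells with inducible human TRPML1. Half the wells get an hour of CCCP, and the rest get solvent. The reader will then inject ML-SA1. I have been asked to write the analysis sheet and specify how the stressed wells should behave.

Most people would first treat the ML-SA1 peak as a gauge of stored calcium and expect stressed wells to read low. That could make me reject a good plate. Mitochondrial oxidants persistently favor TRPML1 opening, so lysosomes can lose calcium yet release the remainder faster. As an illustration, twice the open probability with three quarters of the driving force gives 1.5 times the release. Neither inducing more channel nor averaging over a well rules this out.

I need separate GPN wells for both pretreatments, with all wells read in Ca²⁺-free buffer plus 1 mM EGTA. I will choose an ML-SA1 dose below saturation and sample fast enough to catch the peak.

The sheet will subtract baselines and calculate stressed over solvent for each compound. I expect GPN below one and ML-SA1 above one, and will label that "possible tonic activation," pending patch clamp. Two low ratios will mean "depletion likely, sensitization not excluded." I have no effect size for this reader, so pilot plates must set the acceptance limits.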